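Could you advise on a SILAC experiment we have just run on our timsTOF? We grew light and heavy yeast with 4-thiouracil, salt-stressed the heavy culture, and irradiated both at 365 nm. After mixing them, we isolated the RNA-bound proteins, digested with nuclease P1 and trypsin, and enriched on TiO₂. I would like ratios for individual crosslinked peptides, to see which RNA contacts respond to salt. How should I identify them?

A quick search with one phosphate per nucleotide could leave your largest group of crosslinks without any ratios. P1 does leave 5′-monophosphates, but the leading adduct from this preparation can be one nucleotide bearing two phosphates, which dinucleotide entries cannot match.

In both SILAC channels, specify +385.9916 Da (4-thio-UMP − H₂S + HPO₃) alongside +306.0253 Da (4-thio-UMP − H₂S). Pilot dinucleotides and variants with additional HPO₃ or retained H₂S, then drop the unconvincing extras. Permit any attachment residue and at least two missed cleavages. Make the adducts cleavable, choosing the fragment remnants that yield most matches at 1% false discovery rate.

Keep protein phosphorylation switched off, but remember that a phosphopeptide with the lighter adduct has an identical mass. Before quantifying a site, find several fragments showing unphosphorylated serine, threonine and tyrosine. Also give spare material lambda phosphatase. A nucleotide-bound phosphate should survive while ordinary phosphopeptides, searched separately, decline.

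Evidence for this adduct's dominance is narrow, so tally the forms on your own instrument.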